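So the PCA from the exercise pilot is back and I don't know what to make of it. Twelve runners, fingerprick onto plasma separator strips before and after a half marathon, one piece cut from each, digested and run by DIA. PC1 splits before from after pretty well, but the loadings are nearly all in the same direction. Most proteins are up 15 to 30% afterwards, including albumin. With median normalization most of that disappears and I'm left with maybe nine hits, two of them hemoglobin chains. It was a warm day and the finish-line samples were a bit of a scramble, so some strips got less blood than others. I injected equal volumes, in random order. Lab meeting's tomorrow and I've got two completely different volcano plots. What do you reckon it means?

PC1 most likely reflects how much plasma protein was in each piece. Dehydration and fluid shifts concentrate plasma after a race, but uneven filling and cutting position can also shift everything together, and these data can't separate them. On glass-fiber strips, the first 5 mm or so past the red cells can be much richer in protein, so underfilled strips could read high if you cut closer in.

Lead with the median-normalized volcano, using paired tests and FDR correction, and label it as relative composition, since normalizing also removes real hemoconcentration. Show the raw one as the global shift. Before tomorrow:

- Plot each runner's shift against strip fill, the cut's distance from the red edge, and weight loss if recorded.
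- Check whether the hits survive dropping underfilled or pink strips, and whether they track hemoglobin. Those two chains suggest hemolysis from finger squeezing, red cell carryover or running itself.

Treat the remaining hits as candidates. Next time, load fixed volumes, extract a fixed window (about 5 to 20 mm past the red edge, after checking where recovery levels off on your strips), and measure hemoglobin and hematocrit to estimate plasma volume change.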